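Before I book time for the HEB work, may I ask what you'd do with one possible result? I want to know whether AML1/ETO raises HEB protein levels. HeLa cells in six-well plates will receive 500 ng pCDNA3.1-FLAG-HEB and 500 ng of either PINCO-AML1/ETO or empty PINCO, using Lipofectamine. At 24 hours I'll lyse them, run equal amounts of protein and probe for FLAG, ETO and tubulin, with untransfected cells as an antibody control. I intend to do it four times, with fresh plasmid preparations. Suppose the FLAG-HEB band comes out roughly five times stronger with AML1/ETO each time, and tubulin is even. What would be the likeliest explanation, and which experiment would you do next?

My first reading would be that AML1/ETO raises HEB protein, probably by stabilising it. The ETO portion binds E proteins such as HEB, and your construct lacks HEB's own promoter, so slower turnover is a natural explanation.

Could one mixture simply transfect better? Tubulin wouldn't reveal that, since it comes from all the cells. But you have the same amount of HEB plasmid, the same total DNA and the same partner backbone in both arms. A poor preparation or an uneven well might give a modest difference, perhaps up to twofold, but hardly fivefold in the same direction four times with fresh preparations. I wouldn't put this down to delivery.

For the mechanism, I'd do a cycloheximide chase, sampling at roughly 0, 2, 4 and 8 hours and normalising each arm to its own starting band. I'd measure FLAG-HEB mRNA in parallel, using DNase-treated RNA. Slower decay with similar mRNA would indicate stabilisation, whereas more mRNA would point towards increased expression from the plasmid. The increase itself I would believe, and I'd book the time.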